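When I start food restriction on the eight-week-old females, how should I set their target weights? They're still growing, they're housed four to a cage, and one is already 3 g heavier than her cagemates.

Give each female her own target, and let it rise with age. Assuming these are mice, weigh them at the same time for three to five free-feeding days and aim for 85 to 90% of each animal's average, starting at 90%. Adjust weekly by the percentage gain in free-fed females of the same strain and age, or use the supplier's growth curve. For C57BL/6 females, that is roughly 0.3 to 0.5 g a week at this stage. A fixed target would gradually become a harsher restriction.

The heavier female simply gets a higher target: at 90%, a 22 g mouse starts at 19.8 g and her 19 g cagemates at 17.1 g.

Keep them together and begin with about 2 to 2.5 g of chow per mouse daily, adjusting by 0.1 to 0.2 g to reach target over a week. Feed after testing, count earned rewards in the ration, and scatter more pieces than there are mice so nobody can guard them.

Weigh daily before feeding. If one slips below target, give her 30 to 60 minutes alone with extra food. Restore free feeding and call the veterinary staff if she is hunched, lethargic or below your protocol's limit.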